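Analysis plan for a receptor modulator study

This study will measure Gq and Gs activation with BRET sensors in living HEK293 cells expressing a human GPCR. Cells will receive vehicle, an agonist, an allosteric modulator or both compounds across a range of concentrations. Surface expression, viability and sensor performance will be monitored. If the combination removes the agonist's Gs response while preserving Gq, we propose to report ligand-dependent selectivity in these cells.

The proposed interpretation is appropriate. A lost G protein response calls for a repeat in lipid when it comes from receptor purified in detergent. For example, truncated human mGlu5 given VU0424465 plus glutamate fails to activate Gs in LMNG/CHS but activates it in bicelles. Our receptor will remain in the membranes of intact cells throughout, so a bicelle control has no role in this study.

The analysis will proceed as follows.

1. We will calculate the BRET ratio for each well and subtract the matched vehicle value. Technical replicates will be averaged, and independent transfections will be the units of analysis.

2. We will accept a run only if both sensors respond to their positive controls. Cells without the introduced receptor will identify effects of the compounds that do not depend on it.

3. We will verify that the combination does not reduce viability or surface receptor enough to explain the loss. We will also confirm that the Gs sensor still responds through another receptor when both compounds are present.

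4. We will fit concentration-response curves for each pathway, with and without modulator, and report maximal responses and potencies with confidence intervals. For a flat curve, we will give an upper bound on the response and fit no potency.

5. We will compare Gs activation at concentrations that give matched, submaximal Gq activation. This separates a selective loss from a general reduction in signaling that pushes the weaker response below detection first.

6. We will name the cell line, receptor construct and concentration range in the conclusion.

If the controls pass and the combination reproducibly removes Gs activation at matched Gq activation, we will report that it shifts the receptor's signaling toward Gq in HEK293 cells.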